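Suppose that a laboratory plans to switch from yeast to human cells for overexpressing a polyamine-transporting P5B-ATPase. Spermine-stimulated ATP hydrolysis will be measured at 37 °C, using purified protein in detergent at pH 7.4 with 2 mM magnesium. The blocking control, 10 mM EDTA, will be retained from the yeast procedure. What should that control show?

Carrying a blocker between expression systems can mislead when it acts on an accessory process that differs between hosts. This may explain why benzyl viologen suppresses native polyamine uptake in a breast cancer line but not in breast epithelial cells overexpressing ATP13A4, where the competitor MGBG (10 µM, 30 minutes beforehand) is used instead.

Such a failure requires a cellular step between drug and pump, and a purified preparation has none. EDTA sequesters magnesium, which every P-type ATPase needs for catalysis, whichever cell made it. Spermine-stimulated hydrolysis should therefore fall to background, and the laboratory can keep its control as written.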